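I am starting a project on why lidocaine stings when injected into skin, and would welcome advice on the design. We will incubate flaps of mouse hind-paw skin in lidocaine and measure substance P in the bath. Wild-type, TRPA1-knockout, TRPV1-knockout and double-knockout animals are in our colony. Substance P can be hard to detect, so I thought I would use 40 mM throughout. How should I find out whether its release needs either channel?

Settle the concentration before you commit the four lines, because a stronger stimulus can give both a weaker signal and the wrong answer. In mouse sciatic nerve, CGRP release at 10 mM lidocaine disappears without the two channels. At 30 mM, wild-type release falls and knockout release rises until the genotypes look alike. If skin does something similar, 40 mM could lead you to dismiss channels that matter.

You have a different tissue and a different peptide, so 10 mM is only a candidate. Begin with wild-type and double-knockout flaps at several concentrations, for example 3, 10, 20 and 40 mM, with pH, temperature and exposure time held constant. Stimulate each flap once and subtract its own preceding baseline. Plot both genotypes against concentration, and look at the gap between them relative to the scatter among animals. Be suspicious of any concentration at which the wild-type curve turns down or the knockout starts to respond.

Run the full four-genotype comparison at the concentration that separates wild type from double knockout most clearly.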